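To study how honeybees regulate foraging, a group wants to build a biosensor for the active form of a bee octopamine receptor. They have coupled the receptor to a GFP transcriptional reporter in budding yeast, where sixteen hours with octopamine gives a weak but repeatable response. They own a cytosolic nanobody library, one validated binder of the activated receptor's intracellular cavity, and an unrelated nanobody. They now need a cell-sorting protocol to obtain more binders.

**1. Does the binding site tell them whether good clones will be bright or dim?**

It does not. Blocking G protein lowers signaling per receptor, but a stabilizer present during synthesis may increase delivery of a foreign receptor to the surface. Until the reporter saturates, a useful approximation is:

Output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor.

Some pairings lose their agonist response. Others gain anywhere from double to over ten times the output while their resting signal stays put. Automatically collecting dim cells could therefore throw away the most useful clones.

**2. How should they choose and run the sort?**

The decisive step is to titrate octopamine against the validated binder and the unrelated nanobody, both expressed exactly as the library is. They should subtract background and divide binder signal by control signal, once without agonist and once at maximal agonist.

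If the binder inhibits, they collect dim cells. If it enhances, they collect bright cells with octopamine, setting the boundary where benchmark cells are most enriched over controls and relaxing it to admit twofold enhancers. They then sort that pool without octopamine and retain cells at control baseline, which removes constitutive activators. Had they lacked a benchmark, they would save both tails separately.

**3. What must follow for the bright clones?**

Each should be retransformed and show a repeatable rise in maximal output with unchanged basal output. Twofold is a starting threshold, adjusted for control variability. To test chaperoning, they can fuse a small luciferase fragment to the receptor's extracellular end, anchor its partner in the periplasm, and compare luminescence with and without nanobody. Surface and signaling gains should correspond, with no effect from the unrelated nanobody. An unrelated receptor then tests specificity, and an agonist-affinity shift tests state preference.

Support for enhancement is limited, its mechanism is correlative, and the scheme is extrapolated from individual clones. They should recalibrate whenever the construct changes.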